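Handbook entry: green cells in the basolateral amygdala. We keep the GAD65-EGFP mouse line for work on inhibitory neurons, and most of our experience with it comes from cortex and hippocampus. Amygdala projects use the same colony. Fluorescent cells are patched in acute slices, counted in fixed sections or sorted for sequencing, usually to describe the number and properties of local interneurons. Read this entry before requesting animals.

1. Stain amygdala sections from several mice for CaMKII alongside interneuron markers. Although the line is selective in cortex, about a third of its green cells here appear to be principal neurons, which interneuron stains alone would leave unrecognized.

2. Calculate p as CaMKII-positive green cells divided by green cells examined. The one-third figure rests on limited antibody evidence, so confirm yours with Slc17a7 and Gad1 in situ hybridization if possible.

3. Collect at least N/(1 − p) cells to obtain N interneurons. Until you know p, allow 1.5N to cover the loss.

4. Identify each cell independently of fluorescence, because pooling inflates counts and shifts averages toward principal neuron values. In filled cells, dense spines and CaMKII indicate principal neurons, while sparse spines and VGAT-positive boutons indicate interneurons. In sequencing data, compare Slc17a7 with Gad1, Gad2 and Slc32a1.

5. Report interneurons, principal neurons and unresolved cells separately, and test whether including the unresolved cells changes your conclusions.

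6. Compare your excitatory fraction with p. Finding almost none suggests misclassification or selective sampling.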